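A nanoparticle chemist would naturally assume that the iron in a magnetic fluid is in the particles. But warm citric acid can etch much of it into dissolved complexes and tiny fragments that barely heat in an alternating field. An iron assay counts them anyway, overstating particle mass.

My other reading concerned aligning brain sections to an atlas. The distance between an expert's matched landmarks is called algorithm error, yet includes her own misplacements. Simulated sections with known positions let each be measured separately. In both cases, a sum is mistaken for one of its terms.

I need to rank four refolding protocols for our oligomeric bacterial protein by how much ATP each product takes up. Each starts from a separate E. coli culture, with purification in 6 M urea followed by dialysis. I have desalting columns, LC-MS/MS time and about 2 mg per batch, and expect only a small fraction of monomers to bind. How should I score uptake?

What I can measure is final content, another sum, and anything present beforehand would inflate it. Nucleotide arriving with the protein would be my etched iron or my expert's error. A batch that brings more could win undeservedly. Unlike landmark distances, though, moles add simply, so I can subtract a matched baseline.

Urea and long dialysis don't guarantee empty protein: traces of ATP and ADP can remain, probably from E. coli, and an ATP-only blank misses them. I'll incubate every batch with and without ATP, alongside ATP alone and buffer alone. After identical desalting, I'll measure recovered protein and extract in 80% methanol with labeled standards. I'll rank by blank-corrected nucleotide per monomer minus that batch's own no-ATP value, calling differences within replicate uncertainty ties.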